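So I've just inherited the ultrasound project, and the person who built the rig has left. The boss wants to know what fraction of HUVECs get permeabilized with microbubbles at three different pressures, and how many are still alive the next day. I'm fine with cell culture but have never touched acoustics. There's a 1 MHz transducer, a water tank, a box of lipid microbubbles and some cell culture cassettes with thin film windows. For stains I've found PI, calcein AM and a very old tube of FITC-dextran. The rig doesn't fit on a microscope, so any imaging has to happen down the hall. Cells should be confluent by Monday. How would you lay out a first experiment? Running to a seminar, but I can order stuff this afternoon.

Use FITC-dextran during ultrasound to mark permeabilized cells, then PI afterwards to mark dead ones. Pores reseal within seconds to minutes, trapping the dextran for the trip down the hall.

This afternoon, order fresh 4 or 10 kDa FITC-dextran (old stock may contain free dye), Hoechst 33342 and calcein red-orange AM, since green calcein overlaps with FITC. Check the bubbles' expiry and your cassette supply. Also email the builder for settings and the voltage-to-pressure calibration. Without that, borrow a hydrophone and someone who knows it, or you can only report voltages.

1. Prepare six cassettes: three pressures, sham, bubbles only, and top pressure without bubbles. All get dextran.
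2. Fill the tank with degassed water at 37°C. Hold the cassette at the calibrated distance with an absorber behind it, and mark the beam position. Never drive the transducer in air.
3. Add medium containing 1 mg/ml dextran and about 10 million freshly prepared bubbles per ml, excluding air pockets. Bubbles float, so put the cell-covered window on top for five minutes beforehand and during exposure.
4. Start with 0.15, 0.3 and 0.6 MPa peak negative pressure, using 100-cycle bursts at 100 Hz for 30 seconds.
5. Allow ten minutes at 37°C, wash gently three times, and at 30 minutes stain with PI and Hoechst, each at about 0.5 µg/ml.
6. Image five fields within the beam. Count cells with diffuse green signal above sham and no PI as permeabilized and resealed. Replace the medium and incubate.
7. At 24 hours, stain with red-orange calcein and Hoechst, and count cells with bright cytoplasm per area against sham. Residual PI shares that channel but is mainly nuclear.

Photograph the same fields before exposure, because killed cells often detach and would otherwise vanish from your denominator. Rehearse with a spare cassette, treat Monday as range-finding, then repeat on three separate days.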